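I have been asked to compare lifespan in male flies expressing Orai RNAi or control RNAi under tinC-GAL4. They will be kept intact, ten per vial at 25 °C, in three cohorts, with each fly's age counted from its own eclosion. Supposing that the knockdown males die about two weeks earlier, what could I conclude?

Delayed emergence might distort ages, but counting from eclosion takes care of that.

What makes me pause is letting a single driver stand for an organ. If it also acts somewhere else that affects survival, I will blame the organ for both effects. Arctic diatom surveys gain a false species in much that way, when supposedly genus-specific primers amplify an outsider.

The known trouble in this experiment comes with 4xhand-GAL4. Knocking down Orai with it damages wings, probably because the accessory wing hearts express hand, and stretches the apparent cardiac deficit about 2.5-fold. That route requires a driver that harms the wings. Mine is tinC-GAL4, which spares them, so there are no wing-related losses to subtract.

I can leave the flies whole and compare Kaplan–Meier curves as usual. A consistent, statistically supported gap would be evidence that losing Orai in the heart shortens life, and I would report it at its measured size.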